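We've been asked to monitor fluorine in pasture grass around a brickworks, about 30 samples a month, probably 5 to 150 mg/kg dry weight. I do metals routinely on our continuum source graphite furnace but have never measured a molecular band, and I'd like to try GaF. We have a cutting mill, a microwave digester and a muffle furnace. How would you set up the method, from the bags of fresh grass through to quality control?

I'd use alkaline ashing and fusion, since acid digestion can lose fluorine or miss it in dust.

- Dry grass unwashed for grazing exposure, at 60 °C, mill below 0.5 mm and determine residual moisture.
- Wet 0.5 g with NaOH solution in nickel crucibles, dry, ash at 550 °C, then fuse with 2 g NaOH. Dissolve, nearly neutralize with nitric acid and make to 100 mL in plastic. Avoid HCl, which suppresses GaF.
- Measure at 211.248 nm in a zirconium coated tube with Pd/Zr modifier, starting with 10 g/L gallium, 550 °C pyrolysis and 1300 °C vaporization. Optimize with a spiked digest, vaporizing only hot enough to form GaF efficiently, since extra heat can increase calcium and phosphate interference.
- Use matrix matched standards at 10 to 200 µg/L, diluting samples to fit.
- Include fusion blanks, duplicates, spikes and a plant material certified for fluorine.

Check blanks and salt suppression first. If 5 mg/kg proves unreachable, use a fluoride electrode with TISAB.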